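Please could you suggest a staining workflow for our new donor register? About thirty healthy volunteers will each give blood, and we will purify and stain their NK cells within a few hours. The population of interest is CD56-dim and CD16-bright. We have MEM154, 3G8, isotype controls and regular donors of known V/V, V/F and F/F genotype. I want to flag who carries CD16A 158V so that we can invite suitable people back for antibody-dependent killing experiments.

Standard MEM154 typing suits this job. The time to distrust a weak signal is when working with plasmid-transfected NK-92 cells, which stain faintly even if they express V, most likely because they have little receptor. Other host lines and CD16-low primary cells would need checking too. You will be staining freshly purified, CD16-bright NK cells from healthy people, and on those the antibody distinguishes genotypes clearly.

1. Titrate MEM154 and 3G8 on fresh cells from your regular donors. Choose a MEM154 concentration that gives good separation between the V carriers and the F/F donor, and keep it for the whole register.
2. Process each volunteer's blood promptly, as planned, and put the same number of cells in each tube so that staining is comparable.
3. Add a viability dye and antibodies to CD3 and CD56. Put MEM154, 3G8 and the isotype controls in separate tubes, so that the two CD16 antibodies cannot interfere with each other.
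4. Acquire every sample with consistent instrument settings. Include a known V carrier and a known F/F donor in each session to show where the two groups fall that day.
5. Gate on live, single, CD3-negative, CD56-dim lymphocytes. Confirm the expected bright CD16 staining in the 3G8 tube. That antibody recognises both variants, so it serves as your expression check.
6. Record the median MEM154 fluorescence in the same gate, and compare it with the isotype and reference samples. Repeat any tube with poor viability or too few events.

There is no need to sequence every volunteer for this purpose. Register people with clear MEM154 staining as 158V carriers, register those with bright 3G8 and MEM154 at the F/F reference level as F/F, and send your invitations on that basis.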